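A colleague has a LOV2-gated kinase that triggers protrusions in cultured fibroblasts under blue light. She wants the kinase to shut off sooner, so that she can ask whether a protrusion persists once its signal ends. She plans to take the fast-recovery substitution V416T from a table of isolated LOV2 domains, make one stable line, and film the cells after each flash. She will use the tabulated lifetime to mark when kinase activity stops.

The plan needs a dark test before anything else. In LiCre, a LOV2–Cre fusion used in yeast, recovery mutations of both the fast and slow kinds often give strong activity without illumination, and V416T is one of them. If her kinase behaved likewise, a continuing signal could pass for a self-sustaining protrusion. Other labs' experience is mixed, so she has to find out in her fibroblasts.

She should make several variants and measure substrate phosphorylation alongside the parent, lit and unlit, with culture time and temperature matched. The unlit values should be reported separately, and any leaky or unresponsive variant rejected.

The tabulated lifetime also needs checking. In LiCre, T418S speeds inferred deactivation far less than its recovery rate, measured by another assay, would suggest. She can compare her remaining variants with the parent using 10- and 60-second cycles, lit for 10–50% of each. A faster kinase should trail under sparse light and close the gap with more.

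I recommend postponing the stable line until a variant passes both tests.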